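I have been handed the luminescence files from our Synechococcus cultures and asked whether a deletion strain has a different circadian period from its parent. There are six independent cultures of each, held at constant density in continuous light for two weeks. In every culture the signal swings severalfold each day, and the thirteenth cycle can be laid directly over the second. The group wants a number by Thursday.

Could my choice of estimator decide this? That happens when there are only a few faint cycles whose shape drifts, so that peaks, troughs and crossings shift differently and can support opposite conclusions. I would then analyze each separately alongside a cosine fit.

But these large cycles still superimpose after nearly two weeks, so nothing is pulling the landmarks apart. I will run our usual damped cosine fit, take one period per culture, compare the strains with a t-test, and send the difference and its confidence interval.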